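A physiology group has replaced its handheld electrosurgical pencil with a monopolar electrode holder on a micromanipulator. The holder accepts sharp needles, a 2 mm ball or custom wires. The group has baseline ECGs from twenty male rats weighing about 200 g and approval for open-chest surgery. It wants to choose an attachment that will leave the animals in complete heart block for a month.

**1. The usual choice is a needle advanced into the buried node. What is wrong with that?**

Under current, the needle tends to adhere to muscle, so backing it out tears the heart. A manipulator steadies the approach but does not prevent adhesion. Bleeding may kill half the rats, and few may retain block.

**2. What should go in the holder, and how is it used?**

Fit a wire about 0.8 mm across with a polished, rounded end. The ball is so wide that it usually contacts the aorta, with fatal results. Open the right third intercostal space, move the auricle aside with a swab, and lower the wire until it just touches the muscle between the fat pad and aorta. Coagulate at 20 W for 5 seconds. The lesion reaches the node without a puncture.

**3. How will the group know it chose well?**

Experience varies among laboratories, and some succeed with needles, so it should try a few animals first. It should record five-minute ECGs at weeks one, two and four, then divide the number alive with persistent block by the number operated on.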